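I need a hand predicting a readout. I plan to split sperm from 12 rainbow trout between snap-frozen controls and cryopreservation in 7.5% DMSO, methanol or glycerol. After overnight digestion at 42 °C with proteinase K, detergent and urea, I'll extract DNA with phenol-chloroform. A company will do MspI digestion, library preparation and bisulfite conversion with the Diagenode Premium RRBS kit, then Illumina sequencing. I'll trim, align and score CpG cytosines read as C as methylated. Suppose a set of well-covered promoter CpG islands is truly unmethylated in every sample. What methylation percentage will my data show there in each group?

At a truly unmethylated CpG, a C call comes mainly from failed bisulfite conversion, with small contributions from sequencing and alignment errors. This background adds directly to the absolute percentage, even when it cancels between groups.

Readings above 2% would require conversion below about 98%. GC-rich islands can resist denaturation, and residual sperm proteins could shield DNA. However, overnight proteinase K digestion with detergent and urea, followed by phenol-chloroform, should remove those proteins, particularly since trout protamines lack the disulfide crosslinks of mammalian sperm. Short, purified MspI fragments normally convert at about 99% or better with a commercial kit, so a failure that large is unlikely.

A false group difference would require the treatments to alter conversion. The cryoprotectants are removed during extraction, and freezing-induced strand breaks do not make cytosine resistant to bisulfite. All groups should therefore share essentially the same background.

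These islands should read close to zero, roughly 0–1% methylation when pooled across CpGs, in the snap-frozen, DMSO, methanol and glycerol groups alike. Many individual sites will show exactly 0%, with occasional higher values from a stray C read. The kit's unmethylated spike-in, or non-CpG cytosines in the same islands, will give each library's actual background.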